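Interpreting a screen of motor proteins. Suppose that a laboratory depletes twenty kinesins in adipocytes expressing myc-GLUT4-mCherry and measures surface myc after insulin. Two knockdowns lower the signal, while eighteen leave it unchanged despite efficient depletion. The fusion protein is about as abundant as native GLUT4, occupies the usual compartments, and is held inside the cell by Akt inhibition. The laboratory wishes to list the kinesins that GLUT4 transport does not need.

Tagged and endogenous GLUT4 can behave alike under insulin and inhibitors yet respond very differently to gene depletion. The main danger is false negatives, so the eighteen results so far describe only the reporter.

To test the line, silence about ten established regulators, such as Rab10, Stx16 and Trarg1, in reporter and parental adipocytes together, and verify comparable depletion. Treat with zero, 0.5–1 nM and 100 nM insulin for 20 minutes. Label the surface tag in one line and native surface GLUT4, using a validated antibody on live cells, in the other. Stain endogenous surface transferrin receptor in both.

Divide each signal by its non-targeting control. For each cargo and dose, fit reporter-line response = intercept + slope × parental response. A trustworthy reporter gives a slope near one, with scatter matching replicate noise. When only transferrin receptor agrees, suspect the reporter. When neither cargo agrees, examine transfection and noise.

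How widely constructs share this weakness is unknown, so each needs its own comparison. Any kinesin whose exclusion matters should be retested in parental cells.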